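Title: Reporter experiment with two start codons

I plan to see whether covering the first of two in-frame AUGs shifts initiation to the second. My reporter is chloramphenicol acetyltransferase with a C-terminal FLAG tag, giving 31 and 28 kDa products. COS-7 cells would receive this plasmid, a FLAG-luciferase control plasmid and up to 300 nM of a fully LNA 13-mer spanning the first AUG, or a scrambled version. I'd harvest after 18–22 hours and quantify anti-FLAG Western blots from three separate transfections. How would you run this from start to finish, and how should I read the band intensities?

Fully LNA oligonucleotides bind tightly without recruiting RNase H, so yours should obstruct the first AUG while leaving the mRNA intact.

Seed cells a day ahead, then cotransfect both plasmids with 0, 30, 100 or 300 nM LNA or scramble, keeping total oligonucleotide constant. Lyse at 18–22 hours, resolve on a 12% gel and blot for FLAG, using lysate dilutions to confirm linearity. Normalise each band to luciferase, then average your three transfections.

Relative to scramble, a falling 31 kDa band with a rising 28 kDa band supports redirected initiation. An unchanged 28 kDa band indicates selective inhibition, while both falling suggests general blockage. Report both bands alongside their ratio.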